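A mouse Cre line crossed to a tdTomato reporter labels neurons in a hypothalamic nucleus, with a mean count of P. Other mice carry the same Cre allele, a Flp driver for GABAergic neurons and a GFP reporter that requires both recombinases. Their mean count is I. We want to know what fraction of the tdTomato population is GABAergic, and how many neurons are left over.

Let G be the number of GABAergic neurons in the tdTomato population. The second genotype uses different labelling machinery, so it misses M of these, includes W other parent cells and adds X outside cells:

I = G − M + W + X.

Thus I/P differs from G/P by (W + X − M)/P. Outside cells inflate the fraction and shrink the remainder, however many mice you count.

Measure G directly by detecting Vgat RNA in tdTomato-positive cells, then calculate G/P and P − G within each mouse. Until then, report the two counts separately.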